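An antibody that fails against mouse BAK, a cell-death protein, may be written off too soon. Pre-incubation on ice suffices for human BAK, but the slower-binding mouse version needs warmth. The human control therefore passes even though the conditions are wrong for mouse. Success with one candidate never establishes that a setting suits another.

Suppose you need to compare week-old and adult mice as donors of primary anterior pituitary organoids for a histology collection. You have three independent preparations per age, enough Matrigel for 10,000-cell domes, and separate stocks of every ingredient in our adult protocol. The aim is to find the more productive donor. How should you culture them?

The only available protocol was built around one candidate, so adopting it could penalise the other. Like the human control on ice, adult cultures would look healthy and reassure you. Meanwhile, their factor-rich medium would suppress neonatal formation, making a far better donor seem unremarkable. A reduced medium relieves that suppression without detectably affecting adults.

1. Supplement the serum-free base with only RSPO1, EGF, SB202190 and cholera toxin, at established doses.
2. Plate every preparation in both this and complete medium.
3. Feed on one schedule and count before passaging.
4. Confirm that neonatal yield rises and adult yield holds, then rank donors in reduced medium.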